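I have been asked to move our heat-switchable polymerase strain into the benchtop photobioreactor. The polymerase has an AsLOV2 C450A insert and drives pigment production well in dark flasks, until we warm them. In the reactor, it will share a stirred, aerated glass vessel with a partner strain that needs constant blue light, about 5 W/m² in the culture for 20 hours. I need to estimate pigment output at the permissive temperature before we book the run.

I cannot simply carry over the flask yield. C450A covers me for quick sampling, but most of a day in blue light can flip the domain, and aeration may not prevent it. My dose is 5 W/m² × 72,000 s = 360 kJ/m², enough to shut down transcription factor hybrids. I will therefore budget for a mostly inactive polymerase and little pigment. That is an extrapolation, so I will first compare full-length lit and dark runs at matched culture temperatures, including an insert-free polymerase. If light suppresses only the hybrid, production needs its own dark stage.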